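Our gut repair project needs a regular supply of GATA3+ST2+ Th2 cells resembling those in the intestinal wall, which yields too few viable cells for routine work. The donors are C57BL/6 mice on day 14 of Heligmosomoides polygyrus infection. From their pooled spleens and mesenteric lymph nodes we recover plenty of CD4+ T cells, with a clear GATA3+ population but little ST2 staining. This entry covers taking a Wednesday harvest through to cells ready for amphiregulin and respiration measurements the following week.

The usual approach adds IL-33 to Th2 polarization with anti-CD3/CD28, IL-4 and anti-IFN-γ. However, anti-CD3/CD28 lowers both the frequency and the number of ST2+ cells, even with IL-33 present. Infection has already primed these cells, and they now need a tissue signal.

1. **Keep all the CD4+ cells.** Selecting for ST2 discards Th2 cells that would acquire it in culture.
2. **Use uncoated 12-well plates, with no T cell receptor stimulus.** This matters most. Leave out parasite antigen too, because it also yields ST2-negative cells.
3. **Seed 1.2 mL per well at 0.5 million cells/mL.** Use RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin.
4. **Add 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 on day 0.** These suffice, so omit IL-4 and anti-IFN-γ.
5. **For extra yield, add both IL-25 and TSLP at 25 ng/mL each.** Neither helps without the other. Record the addition, since these cells are less well characterized.
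6. **Culture for five days, because ST2+ cells accumulate gradually.** Retain the normal arginine, about 1.1 mM. Withdrawing it impairs development, as do rapamycin and polyamine synthesis inhibitors.
7. **Count GATA3+ST2+FOXP3− cells against IL-2-only and anti-CD3/CD28 controls.** Use absolute numbers, because percentages can hide poor recovery. Expect ST2 on roughly half of IL-4-expressing cells.
8. **Confirm identity by supernatant amphiregulin.** IL-2-only cultures secrete essentially none, although many of their cells stain for it after PMA/ionomycin. Also look for increased CCR8 and a KLRG1+ subset.
9. **Enrich before measuring respiration, because cultures remain mixed.** The TSLP receptor can replace GATA3 staining when comparing live ST2+ and ST2-negative cells.

Do not substitute uninfected donors, whose cells barely respond. This procedure is established only for H. polygyrus, against three days of anti-CD3/CD28, and shorter pulses and IL-7 are untested. The cells express less CCR8 than tissue Th2 cells, and their ability to establish residence is unproven.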